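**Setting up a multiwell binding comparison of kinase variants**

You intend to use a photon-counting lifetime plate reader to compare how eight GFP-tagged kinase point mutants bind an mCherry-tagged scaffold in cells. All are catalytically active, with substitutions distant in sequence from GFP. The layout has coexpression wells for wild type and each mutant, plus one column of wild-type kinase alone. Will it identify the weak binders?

Only wild type has acceptor-free wells. Even a functional mutant construct can differ in baseline lifetime by as much as FRET would change it, so this layout could conceal or exaggerate binding.

Add donor-only wells for every variant on each plate. Calculate E = 1 − τDA/τD from that variant's amplitude-weighted lifetimes with scaffold (τDA) and without it (τD). This works whether an offset comes from the substitution or from something else about the construct. Until the baselines prove much closer than the effect you seek, score all eight mutants against their own wells.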